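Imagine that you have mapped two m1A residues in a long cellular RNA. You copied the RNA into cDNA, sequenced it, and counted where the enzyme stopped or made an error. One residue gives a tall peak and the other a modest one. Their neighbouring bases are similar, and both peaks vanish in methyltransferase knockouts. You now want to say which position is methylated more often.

Think about the enzyme's three options at m1A. It can stop, insert a wrong base, or insert the correct T. You see only the first two. If a is the fraction stopping at the 3′ neighbour and m is the mismatch fraction among those continuing, you observe s = a + (1 − a)m.

That signal equals occupancy times detection probability, and matching neighbours do not fix that probability. A fully methylated site detected half the time looks just like a half-methylated site detected every time. Your modest peak might even belong to the more methylated residue. With background removed and both kinds of cDNA recovered equally, you know only that occupancy lies between s and 100%.

Would short synthetic standards rescue you? Their response may differ from the native molecule's. Instead, isolate each site on a fragment from the same preparation, run nucleoside LC-MS with an isotope-labelled standard, and multiply m1A/A by the fragment's adenosine count. We have little evidence on how widespread unequal detection is, so divide s by that occupancy and check your own sites.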